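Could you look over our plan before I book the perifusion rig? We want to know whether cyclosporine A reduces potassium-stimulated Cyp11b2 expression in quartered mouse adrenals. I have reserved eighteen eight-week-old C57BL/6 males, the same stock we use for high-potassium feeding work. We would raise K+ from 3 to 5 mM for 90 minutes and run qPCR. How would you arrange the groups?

Carrying males over from feeding work is the natural choice, but it will probably leave cyclosporine nothing to inhibit. Both sexes raise aldosterone on a high-potassium diet, yet in isolated fragments your stimulus roughly doubles Cyp11b2 in females and produces no detectable rise in males. The male evidence is sparse, so add a few to your pilot if you want to check.

1. Change the reservation to females, with about six each for vehicle, cyclosporine, and 10 nM tacrolimus, which should abolish induction.
2. Give chow with under 0.02% potassium overnight. This presumably lowers baseline expression, although its contribution is untested.
3. Trim and quarter the glands, keeping left and right apart. Perifuse at 0.15 mL/min and 37°C with carbogen-gassed medium.
4. After 30 minutes at 3 mM K+, pretreat for 60 minutes. Then move one gland to 5 mM for 90 minutes, maintaining treatment in both.
5. Subtract the control gland's reference-normalized Ct from the stimulated gland's to obtain ΔΔCt, and compare this between groups.

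Interpret the drug groups only if vehicle gives a ΔΔCt near −1.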